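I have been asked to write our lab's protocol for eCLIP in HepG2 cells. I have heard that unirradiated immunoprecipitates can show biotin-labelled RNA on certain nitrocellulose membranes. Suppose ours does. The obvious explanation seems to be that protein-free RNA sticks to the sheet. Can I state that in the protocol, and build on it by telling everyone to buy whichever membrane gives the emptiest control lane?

The observation itself is solid. With HepG2 or K562 cells, some nitrocellulose shows labelled RNA from immunoprecipitates that were never crosslinked. About a tenth of the crosslinked signal is typical on those products, and the occasional protein gives a fifth or more.

I can't state my explanation as fact, though. The sheet may retain RNA with no covalent link to protein, but the label could also be migrating with protein. The responsible membrane property is unsettled too. I will write, "Signal can appear without UV and varies with the membrane product, possibly through retention of non-crosslinked RNA."

The purchasing rule doesn't follow either. A membrane with little contaminating RNA of its own can give the stronger control lane. That isn't an established rule across products, but chasing an empty lane could add membrane-derived RNA to our libraries, particularly the inputs. There would usually be little to gain, because enrichments over size-matched input generally agree between higher- and lower-background membranes.

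For each new protein or membrane, my protocol will give these steps.

1. Immunoprecipitate from equal numbers of UV-treated and untreated cells.

2. Replace the RNA adapter with pCp-biotin in the ligation, using 500 pmol for 20 million cells or a half reaction for 4 million.

3. Separate both samples by SDS-PAGE, transfer them to the intended membrane, and detect by chemiluminescence.

4. Compare the two lanes over the area to be excised.

5. If the untreated lane has more than roughly a fifth of the treated signal, make libraries on a lower-background product as well. Treat this fraction as a rule of thumb.

6. Check whether enrichments and significant peaks match between products about as closely as replicates on a single product.

None of these steps requires knowing the mechanism. We will keep our membrane whenever its control is faint next to a clear smear or the profiles match.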